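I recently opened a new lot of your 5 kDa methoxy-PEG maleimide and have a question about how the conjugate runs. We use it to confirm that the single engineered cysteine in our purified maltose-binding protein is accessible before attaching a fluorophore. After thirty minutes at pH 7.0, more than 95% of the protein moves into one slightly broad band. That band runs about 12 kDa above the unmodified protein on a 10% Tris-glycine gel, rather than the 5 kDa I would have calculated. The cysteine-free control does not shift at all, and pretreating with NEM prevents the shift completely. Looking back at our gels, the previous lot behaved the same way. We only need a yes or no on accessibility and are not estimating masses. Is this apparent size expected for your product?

Yes, an apparent increase of about 12 kDa is normal for a single 5 kDa PEG. PEG is bulky and interacts with SDS differently from protein, so conjugates run more slowly than protein markers predict. The slight broadening reflects the spread of PEG chain lengths.

Your cysteine is accessible. Conversion above 95% to one band, with no shift in either the cysteine-free or NEM-blocked control, shows specific and essentially complete labeling.

You can go ahead with the fluorophore under the same conditions. For a maleimide dye, a five- to tenfold molar excess for one to two hours at room temperature, in the dark and in thiol-free buffer, is a good start. Expect little or no gel shift from the much smaller dye.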